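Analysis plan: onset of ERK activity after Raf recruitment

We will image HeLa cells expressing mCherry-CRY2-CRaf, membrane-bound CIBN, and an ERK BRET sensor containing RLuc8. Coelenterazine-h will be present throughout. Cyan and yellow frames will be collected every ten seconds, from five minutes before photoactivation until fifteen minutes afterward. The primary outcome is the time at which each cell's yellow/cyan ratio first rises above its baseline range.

The conventional stimulus would be light near CRY2's 450 nm peak. However, light around 440 nm can reversibly dim the donor for up to about two minutes, inflating the ratio and creating a falsely early onset.

We will therefore deliver a single narrowband 490 nm pulse lasting 100 ms, adjusting from 55 µW/cm² to the minimum that reliably recruits mCherry. Because this wavelength is not a proven optimum, onsets will be scored only after identically pulsed sensor-only cells, with substrate, show no ratio change.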